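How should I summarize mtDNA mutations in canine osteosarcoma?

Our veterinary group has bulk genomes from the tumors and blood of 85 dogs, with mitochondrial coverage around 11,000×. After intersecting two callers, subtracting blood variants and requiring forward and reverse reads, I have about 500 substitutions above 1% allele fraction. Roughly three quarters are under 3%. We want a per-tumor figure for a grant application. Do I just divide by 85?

Best answer: Split the calls at 5% and compare the substitution spectra before dividing. Your crowd of weak calls could contain reproducible errors. Extra reads do not average those away, both callers see them, and strand and blood filters can let them through.

Use calls above 5% in tumor and under 1% in blood, with both callers and at least two reads in each direction, as your benchmark. Mask troublesome sites in the dog reference, since human coordinates will not transfer. Plot by strand and trinucleotide context, treating the control region separately. You should see mostly strand-biased transitions.

Do the same for 1–2%, 2–3% and 3–5%. Rising T>G or other transversions with fading asymmetry points to artifacts. A rough floor on the false share is (p − r)/(1 − r), with p and r the suspect change's proportions in the bin and benchmark. That presumes the true spectrum is constant across allele fractions.

Quote the count above 5% unless all the bins you add resemble the benchmark, and list abnormal ones as unresolved. That default rests on limited human tumor evidence, so your plots may justify going lower.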